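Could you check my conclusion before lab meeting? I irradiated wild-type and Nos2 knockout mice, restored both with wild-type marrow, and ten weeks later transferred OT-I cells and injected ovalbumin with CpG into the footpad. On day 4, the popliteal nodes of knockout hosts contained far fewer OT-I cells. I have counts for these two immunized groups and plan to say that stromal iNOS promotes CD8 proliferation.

First check that the nodes swelled. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes even when intact knockouts trap normally, so poor recruitment could reverse your apparent result. Repeat with both chimeras and unirradiated mice of both genotypes, each with its own unimmunized controls. Within each group, divide immunized by unimmunized geometric mean node cellularity. Read OT-I counts as expansion only if these ratios are comparable. If knockout hosts stay near one while controls swell, report the stromal role as unresolved. Evidence for this defect is limited, so let your controls decide.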